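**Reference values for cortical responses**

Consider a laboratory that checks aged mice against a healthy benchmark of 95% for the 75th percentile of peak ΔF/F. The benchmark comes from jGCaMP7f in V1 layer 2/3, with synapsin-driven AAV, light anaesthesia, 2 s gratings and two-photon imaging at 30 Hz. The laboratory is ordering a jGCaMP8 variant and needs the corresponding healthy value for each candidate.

Multiply the benchmark by a ratio obtained with the same stimulus, frame rate and analysis. Here the approximate factors are 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, predicting about 40%, 80% and 180%.

Single-spike sensitivity misleads, because all three surpass jGCaMP7f on that measure. Sampling every 33 ms misses fast peaks, and rapid decay probably limits summation. An unchanged benchmark would make healthy jGCaMP8f mice appear impaired. These factors are rough, so confirm them and set limits using healthy animals expressing the chosen indicator.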